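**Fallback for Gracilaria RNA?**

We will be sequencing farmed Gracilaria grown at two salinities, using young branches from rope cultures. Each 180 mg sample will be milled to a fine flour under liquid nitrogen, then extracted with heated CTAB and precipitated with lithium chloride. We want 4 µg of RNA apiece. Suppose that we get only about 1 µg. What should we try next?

**Best answer**

Incomplete disruption is the standard suspect, but milling to a frozen flour makes that unlikely.

Look instead at how much processing the sample undergoes. A low yield tempts people to purify harder, yet if a labile product is disappearing during the purification itself, added stages only deepen the loss.

Gracilaria probably has few compounds that obstruct extraction, leaving prolonged handling and precipitation as the likely drains. A microgram would be ordinary for CTAB here. Dropping the heat won't close the gap, and moving to a specialist polysaccharide kit may give you even less.

Go shorter, preferably from the outset. For agar-producing reds, guanidine lysis followed by a silica column improves on CTAB about fourfold or more, and usually preserves the RNA better. CTAB mainly benefits phenolic-rich browns, and a high gel content isn't grounds for it. Give the frozen powder one minute of vortexing in guanidine buffer, clear it for five minutes at 15,000 g, and continue with an ordinary plant RNA column kit, including DNase. Phenol adds no clear benefit. Try three portions of one powder first, looking for your 4 µg and a 28S/18S ratio no lower than 1.0.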